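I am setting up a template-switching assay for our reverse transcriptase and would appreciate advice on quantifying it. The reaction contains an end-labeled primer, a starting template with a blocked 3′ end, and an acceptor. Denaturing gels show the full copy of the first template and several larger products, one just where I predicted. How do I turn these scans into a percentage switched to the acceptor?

Plan on identifying the larger products first, including the one you predicted. A blocked starting template can still receive jumps at its end or internally, and unannealed primer may initiate at template ends. Either route can give the right size without acceptor. This evidence comes from a single group II intron enzyme, so check how much it matters for yours.

1. Confirm annealing on a native gel, and run no-acceptor and primer-plus-acceptor controls. Look for signal at your predicted size.
2. Quantify the completed, unswitched cDNA, including non-templated additions, as U. Record an intensity, I, for every larger region, without adjusting for length.
3. Recover and sequence each region. The amplification must also capture molecules lacking acceptor.
4. Score the proportion of reads that open with a correctly primed, complete first copy (c), and the proportion of all reads that both do so and proceed into acceptor (a).
5. Calculate 100 × Σ(I × a) / [U + Σ(I × c)].

If both the reads and the controls show negligible side products, you can rely on scans under those conditions. Otherwise, scans alone give an upper limit.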